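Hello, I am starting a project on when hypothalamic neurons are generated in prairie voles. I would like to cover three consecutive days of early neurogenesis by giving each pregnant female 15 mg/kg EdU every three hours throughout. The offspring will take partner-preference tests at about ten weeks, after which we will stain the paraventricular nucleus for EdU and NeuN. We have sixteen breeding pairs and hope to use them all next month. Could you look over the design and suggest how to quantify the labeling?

Please hold back most of those pairs until you know what schedule produces weaned young. Three-hour spacing makes sense for catching every S phase, but repeated injections can end in stillbirth or abandonment, and your experiment needs adults.

The guidance comes from ICR mice, so treat it as a starting point for voles. At your dose, injecting every four hours for just one day loses about 40% of pups at E10.5–E11.5 and almost all at E11.5–E12.5. Your plan is both denser and longer.

1. Divide the three days into 24-hour windows, with each female receiving only one. This cuts her exposure and also distinguishes earlier from later neurons.
2. Use healthy females that have already reared litters, and time their matings.
3. With your veterinarian, pilot four intraperitoneal injections of 15 mg/kg, six hours apart. This yields viable mice on the more sensitive day, although the survival rate is not established.
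4. Test every window separately. Tolerance appears to shift with embryonic stage, and mouse dates will not map exactly onto voles.
5. Record live births, stillbirths, abandonment and numbers weaned against your colony's usual figures. If losses are heavy, use fewer injections with longer gaps. Lowering the dose while keeping the frequency is an untested fix, because EdU toxicity has not been separated from handling stress.
6. Once pups survive, compare labeled cell density in a few newborns with single-injection controls. Four doses give about a fivefold gain in mouse subplate, but you must measure it in hypothalamus.
7. Size the main cohort from the pilot's weaning numbers, and include untreated offspring as behavioral controls.
8. In adults, calculate coverage as EdU/NeuN double-positive cells divided by all NeuN-positive cells in the nucleus, sampling several rostrocaudal levels.

Report each window separately. Dividing progenitors hand label to later-born cells, so even a total near 100% would not show that you caught every neuron.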